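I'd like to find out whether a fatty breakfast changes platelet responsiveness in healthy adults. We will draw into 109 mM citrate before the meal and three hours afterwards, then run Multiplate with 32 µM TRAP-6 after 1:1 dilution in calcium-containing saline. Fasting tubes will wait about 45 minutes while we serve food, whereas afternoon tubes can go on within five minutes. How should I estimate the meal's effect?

Hold every tube for the same time, here 45 minutes, before testing. Saline with 3 mM CaCl₂ gives about 20 units more TRAP aggregation than plain saline from 30 minutes onward, but about 20 less at five minutes. Your afternoon readings would drop roughly 30% through timing alone, mimicking inhibition by breakfast. If waiting were impossible, you would test both draws at five minutes, using hirudin tubes or citrate with plain saline, each with its own range. As you can wait, keep calcium, match the delays, and analyse each person's after-minus-before difference.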